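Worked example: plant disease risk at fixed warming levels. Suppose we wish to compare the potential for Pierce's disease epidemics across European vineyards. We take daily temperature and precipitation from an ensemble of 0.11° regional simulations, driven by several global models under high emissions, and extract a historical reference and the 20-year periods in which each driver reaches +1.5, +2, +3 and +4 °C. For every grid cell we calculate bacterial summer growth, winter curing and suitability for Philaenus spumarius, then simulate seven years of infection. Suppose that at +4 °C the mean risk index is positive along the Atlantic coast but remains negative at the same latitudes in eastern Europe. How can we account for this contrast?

The contrast lies between places at the same latitude, one maritime and one continental, and it appears in an ensemble mean. Since each climate model has its own temperature and rainfall biases, we might ask whether another selection would give another map.

For model choice to explain the pattern, those biases would have to rival the climatic difference between the regions. Sampling each driver at the same global warming level removes much of the disagreement over how fast the world warms, and averaging several reduces the influence of any one. Regional biases of roughly 1–2 °C can remain, but midwinter on the Atlantic coast is roughly 5–10 °C milder than at comparable latitudes in eastern Europe. That gradient follows from the ocean and prevailing westerlies, and any credible model reproduces it. Model choice could move the line where risk changes sign, but is very unlikely to remove the broad contrast.

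The main explanation is winter curing. Along the coast, warming lengthens the season for bacterial multiplication, while already mild winters become too weak to clear many infections. Infected vines carry over as sources for the next year. The moist maritime climate also suits Philaenus spumarius, sustaining transmission.

Eastern summers can be warm enough for ample bacterial growth. However, even though eastern winters warm substantially, they start so much colder that they still accumulate considerable chilling at +4 °C. More vines recover each winter, and hot, dry summers can reduce vector suitability, particularly in the southeast.

Over seven simulated years, these differences compound. On the Atlantic coast, new infections outnumber losses and the index is positive. In the east, losses outnumber new infections and it stays negative. The contrast therefore reflects maritime versus continental climate: an introduced infection would tend to spread near the Atlantic and fade out in the east.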